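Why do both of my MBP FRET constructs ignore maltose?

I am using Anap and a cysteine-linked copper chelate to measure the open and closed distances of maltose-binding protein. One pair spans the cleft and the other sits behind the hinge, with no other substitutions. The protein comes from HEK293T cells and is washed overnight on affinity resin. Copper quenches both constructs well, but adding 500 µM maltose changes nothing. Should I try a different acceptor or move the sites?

Keep your probes for now, and compare your distances with the closed structure. If both match, your protein was probably closed before you added maltose. MBP with an intact pocket seems to pick up a ligand in these cells, perhaps glycogen, and neither long washes nor ion exchange can be trusted to remove it. Micromolar affinity for maltose does not mean that other ligands wash out easily. The ligand has never been pinned down in this setting and the support is sparse, but the following steps will test the idea.

1. Remake both constructs with W340A, along with versions lacking the acceptor cysteine. This is the change that matters most, because the weakened pocket allows the protein to open.
2. Run a maltose titration on the labeled mutants. The Kd should shift from around 2 µM to around 280 µM. Since occupancy = [L]/(Kd + [L]), your 500 µM would fill only about 64% of sites. Use 10 mM to reach 97%.
3. Record Anap fluorescence with and without copper, both in buffer and in maltose. Calculate E = 1 − (fraction of fluorescence remaining)/(fraction remaining in the cysteine-free control).
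4. Look for E to rise across the cleft and fall behind the hinge. Treat the buffer sample as open only when these responses saturate at roughly the size the structures predict.
5. Obtain distances from r = R₀(1/E − 1)^(1/6). The changes may come out somewhat small because each state contains a spread of distances, although that would not explain your completely flat response. To allow for the spread, average 1/[1 + (r/R₀)⁶] over a Gaussian and fit its mean. Assume a full width at half maximum of 8 Å, and see how much the answer moves between 6 and 9 Å.

If you cannot alter the pocket, bacterial expression or unfolding and refolding may work, provided the product passes step 4.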